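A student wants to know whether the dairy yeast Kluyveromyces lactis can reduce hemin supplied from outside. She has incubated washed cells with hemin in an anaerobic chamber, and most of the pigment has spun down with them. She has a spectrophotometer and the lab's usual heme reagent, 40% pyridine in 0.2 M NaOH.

**Should that reagent go on the pellet?**

No. It can drive the ferrous signal at 557 nm upward, probably because damaged cells release reductants.

**What should she do instead?**

Staying anaerobic, she should wash the pellet for 1–2 minutes with 10% pyridine in 0.2 M NaOH, spin immediately, and bring only the supernatant to 20% pyridine. Percent reduced is 100 × A557 before dithionite / A557 after.

**Will this suit her species?**

Evidence is limited. She should try 10%, 20% and 40%, keeping the lowest that gives steady readings and adequate recovery after dithionite.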